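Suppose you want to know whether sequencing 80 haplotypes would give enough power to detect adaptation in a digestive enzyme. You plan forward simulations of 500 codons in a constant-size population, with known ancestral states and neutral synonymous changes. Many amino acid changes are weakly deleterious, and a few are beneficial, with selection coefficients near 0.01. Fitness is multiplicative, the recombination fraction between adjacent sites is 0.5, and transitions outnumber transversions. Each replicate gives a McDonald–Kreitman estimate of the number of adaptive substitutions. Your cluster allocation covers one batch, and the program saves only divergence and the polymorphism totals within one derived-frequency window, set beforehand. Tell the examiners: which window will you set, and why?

With 80 haplotypes, derived counts run from 1 to 79, and I get only one slice of them. The estimate subtracts from amino acid divergence the amount predicted by the ratio of amino acid to synonymous polymorphism. Any selected variants that inflate that ratio will hide adaptation.

Weakly deleterious changes accumulate at low frequencies, so including singletons would pull the estimate down, perhaps below zero. Raising the lower bound helps quickly at first and then more slowly, because the nearly neutral variants persist at all frequencies. Meanwhile, synonymous counts dwindle. If synonymous diversity were one percent, this gene would offer only about nineteen synonymous polymorphisms in total, and fewer than three above half frequency. A severe cutoff would leave many ratios unstable or undefined.

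The usual reasons to distrust the top of the spectrum do not apply. Ancestral states are known, so rare variants cannot be misread as common ones, and free recombination makes hitchhiking negligible. Constant size removes demographic distortion, while transition bias affects polymorphism and divergence alike and should largely cancel.

However, the beneficial mutations themselves pass through the sample on their way to fixation. Under strong selection, their density relative to neutral variants rises roughly as one divided by one minus the frequency. It is twice the baseline at half frequency and ten times at ninety percent. Close to fixation, the polymorphism ratio approaches the divergence ratio, and the estimated adaptation falls back toward zero. A coefficient of 0.01 confines this collapse to the extreme edge in a huge population, but it reaches further inward at the sizes typical of forward simulations. The highest counts therefore add little neutral information and disproportionate bias.

I will set the window at derived frequencies of 0.20 to 0.80, meaning counts of 16 through 64, which retains nearly thirty percent of neutral polymorphisms. My one precaution is to count replicates with no synonymous polymorphism as failures to detect, since discarding them would flatter the power. I expect some underestimation to remain. I am confident that both ends should be trimmed, but only moderately sure of these exact boundaries.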